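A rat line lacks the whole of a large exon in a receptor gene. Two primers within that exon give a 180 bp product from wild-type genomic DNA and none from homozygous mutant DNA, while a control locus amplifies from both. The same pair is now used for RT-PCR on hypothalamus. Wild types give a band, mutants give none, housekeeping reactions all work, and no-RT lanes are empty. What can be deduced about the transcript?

Declaring every transcript of this gene absent would overstate the result, as the origin of a band shows.

1. A product requires cDNA bearing both primer sites. The available template is therefore T = P + C, where P comes from the parent gene and C from matching copies elsewhere.

2. Deleting the exon makes P zero, leaving T = C. When a retrocopy, a spliced mRNA reinserted as DNA, retains both sites and is transcribed, a true knockout still gives a band.

3. Any such RNA must come from genomic DNA. Because these primers lie within one exon, a matching retrocopy would also yield 180 bp from mutant DNA.

4. That DNA supports PCR but gives no product with this pair. Hence C = 0 and T = P.

The usual reading therefore holds. With working cDNA and clean controls, the empty mutant lanes show that RNA containing this exon is undetectable. Report that conclusion, and use primers in the flanking exons to ask whether an exon-skipped transcript remains.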